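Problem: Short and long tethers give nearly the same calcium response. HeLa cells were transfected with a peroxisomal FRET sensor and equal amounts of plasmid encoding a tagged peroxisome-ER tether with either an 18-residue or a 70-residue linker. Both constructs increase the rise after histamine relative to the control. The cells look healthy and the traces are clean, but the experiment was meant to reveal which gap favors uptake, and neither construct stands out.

Most people first adjust the DNA doses until expression matches, then image more cells. This leaves native contacts in place to obscure differences. It also overlooks that a linker can affect both peroxisomal targeting and where peroxisomes settle.

To fix it, ask whether each tether can replace lost contacts. Give ACBD5 or control siRNA 72 hours before imaging. At 24 hours before, transfect each group with sensor plus the short tether, the long tether or a non-bridging control. Verify knockdown on a blot, and look for faster peroxisome movement before stimulation.

Apply 100 µM histamine in calcium-free buffer and record baseline, peak and rise, since a lowered baseline can enlarge the rise. Test statistically whether the tether effect depends on depletion, counting each independent transfection once.

If only one construct rescues, inspect the images. Diffuse tether signal or perinuclear clustering could explain the result, so reanalyze cells with comparable peroxisome-bound signal and position. This safeguard is unproven, and no optimal gap is established. Reserve spacing claims for gaps confirmed by electron microscopy in otherwise comparable cells.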